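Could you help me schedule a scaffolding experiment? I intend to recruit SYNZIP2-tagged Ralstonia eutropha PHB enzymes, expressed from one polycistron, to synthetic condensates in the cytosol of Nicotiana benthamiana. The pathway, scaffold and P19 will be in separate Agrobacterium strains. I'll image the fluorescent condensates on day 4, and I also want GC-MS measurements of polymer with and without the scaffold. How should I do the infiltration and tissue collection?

Keep day 4 for the microscope, but give the chemistry its own plants and a longer calendar. This pathway can be blank for PHB on days 3–5 even when it works. That observation rests on limited evidence, so save some day-5 tissue to check it in your hands.

Combine the three strains in equal parts, all at OD600 0.5 or all at 1.0, and infiltrate mature leaves on plants four to five weeks old. For free enzymes, substitute an empty-vector strain for the scaffold. On day 5, infiltrate each of those leaves again with the mixture it first received, then collect on day 13. This yields quantifiable PHB with both free and condensate-recruited enzymes.

It isn't known whether the waiting or the second delivery is responsible, so do both. Put pathway-free controls through both rounds and inspect the leaves for injury. Don't be put off by an empty late immunoblot, since polymer can be present when the enzymes are undetectable.

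Unless the leaves begin to die or day 5 already gives usable numbers, compare your two designs on day 13.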